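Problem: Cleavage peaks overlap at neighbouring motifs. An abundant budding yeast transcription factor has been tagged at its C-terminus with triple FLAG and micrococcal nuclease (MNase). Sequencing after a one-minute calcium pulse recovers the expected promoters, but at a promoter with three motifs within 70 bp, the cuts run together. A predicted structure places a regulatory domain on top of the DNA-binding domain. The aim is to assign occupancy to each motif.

The usual response is to cut down the linker so that MNase stays nearer the motif. The flaw is that the tether begins at the protein's terminus, which need not be near DNA. If the regulatory domain holds that end aloft, a short linker may give no cleavage at all. If the end is a long flexible tail, the pattern will probably barely change.

1. Keep the established linker of about 33 residues ahead of mature MNase, residues 83–231. The FLAG and cloning residues contribute reach, so leave them in.
2. Trace the chain from the DNA-binding domain to each terminus. For a different pattern, try the N-terminus with the long linker. Switching ends can turn one-sided cutting into cutting on both flanks.
3. Test each new fusion on a gel before deriving mutants. An abundant factor should smear genomic DNA within about 2.5 minutes of calcium addition, while free nuclear MNase barely does. Normal growth and a full-length Western band cannot substitute for this test.
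4. Collect samples from 10 to 60 seconds and pick the best signal over background at known sites, usually at 30–40 seconds. Digesting for minutes raises background and brings in weak motifs.
5. At each base, calculate fragment ends × genome size ÷ mapped fragments. Subtract the same quantity for free MNase.
6. Align strong, isolated motifs in the same orientation and average the signal. One site may cut on one flank, on both, or also inside a bipartite motif, so three peaks need not mean three sites.
7. Compare the crowded promoter with this profile, then mutate each motif separately and see which cuts disappear.

The long linker is a tested default rather than an optimum. The evidence covers few factors, does not separate length from composition, and leaves poor reach an unproven explanation. If you try a shorter linker, run the long one alongside it.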